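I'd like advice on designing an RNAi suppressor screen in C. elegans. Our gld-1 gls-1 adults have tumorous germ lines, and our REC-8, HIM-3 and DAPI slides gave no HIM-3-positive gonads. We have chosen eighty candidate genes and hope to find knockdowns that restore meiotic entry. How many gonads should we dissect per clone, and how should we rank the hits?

Most people would rank clones by the fraction of gonads regaining HIM-3. That assumes entry is blocked to begin with, but gld-1 gls-1 germ cells enter meiosis while HIM-3 remains undetectable. Loss of these RNA regulators removes the signal, so your hits might merely restore the marker.

Establish the baseline before choosing sample sizes.

1. Reopen your images and look for a steep decline in nucleoplasmic REC-8 accompanied by crescent nuclei.
2. Stain control-RNAi mutants about 24 hours past mid-L4 with phospho-specific anti-SUN-1, anti-REC-8 and DAPI. Include wild type as the positive control and gld-3 nos-3 as the negative.
3. Score entry when envelope phospho-SUN-1 appears beyond that boundary. Disregard lone stained nuclei, which may be dividing. A tumor does not exclude entry, because cells can return to mitosis.

Expect essentially all germ lines to qualify, although the evidence comes from one allele combination and this stain is your check. If they do, there is no entry block to suppress. Move the screen to a blocked background, such as gld-3 nos-3, and rank clones by these combined criteria.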